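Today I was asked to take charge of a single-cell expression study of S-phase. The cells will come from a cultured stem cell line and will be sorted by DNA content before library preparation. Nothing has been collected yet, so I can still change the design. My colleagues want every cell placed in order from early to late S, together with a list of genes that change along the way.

My first instinct is to run CellCycleScoring, so I should think through what it would return. It says G1 whenever both scores fall below zero. Two independent scores centered on zero would do that a quarter of the time, but loosely matched control genes do not guarantee centering. With cells like mouse embryonic stem cells, I should be ready for a G1 majority from a perfectly good sort. The handful called S would tend to be early, and those called G2/M late.

Another system's gene list is unlikely to rescue me, because progression markers overlap little between systems. The decisive choice is therefore to save each cell's DNA.

At the bench, I will collect across S and include G1 controls. Lysis with carboxylic acid magnetic beads lets me hold back chromatin while taking the supernatant for full-length RNA-seq. I will then amplify the DNA and aim for four million reads per cell.

Next I will count reads in 40–80 kb windows, enlarging them for sparse libraries, and normalize to the controls. A two-state hidden Markov model will mark each window as replicated or unreplicated. The replication score is 100 times the replicated count divided by the analyzed count, with X, abnormal chromosomes and blacklisted regions removed. Only cells at 10–90% stay, since barely started and nearly finished genomes look alike.

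Then I will model every gene's log expression against that score with a generalized additive model. I will accept genes at a false discovery rate of 0.01–0.05, provided at least a fifth of cells express them at 1 TPM or more.

Finally, a diffusion map built on those genes must track the score, and Plk1 should climb along the trajectory in a separate dataset of the same cell type. That check matters because the approach has been tried in very few lines. I will not claim that the markers classify other phases.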